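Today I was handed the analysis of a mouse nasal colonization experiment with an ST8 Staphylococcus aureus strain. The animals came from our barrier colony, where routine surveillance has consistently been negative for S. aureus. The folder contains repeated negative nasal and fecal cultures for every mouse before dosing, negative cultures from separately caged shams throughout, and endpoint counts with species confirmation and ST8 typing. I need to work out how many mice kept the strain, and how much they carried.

Could these colonies have another source? I would worry with unscreened purchased mice, which can harbor their own ST8 strain and look colonized after a failed inoculation. Sequence type could not settle that, and I would need finer typing.

Here, though, these very animals were verified free of S. aureus, and the shams stayed clear. I have no resident to distinguish from the stock, so the existing identification is enough. I will divide the number of positive mice by the number inoculated and calculate burdens directly from the plate counts.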